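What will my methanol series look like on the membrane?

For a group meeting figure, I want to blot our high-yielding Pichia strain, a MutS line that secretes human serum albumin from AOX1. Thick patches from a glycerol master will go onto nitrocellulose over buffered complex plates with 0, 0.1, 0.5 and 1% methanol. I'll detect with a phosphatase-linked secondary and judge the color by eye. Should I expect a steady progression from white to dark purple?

Best answer: Add an empty-vector patch to every membrane, because your 0% patch may well be as dark as your 1% patch. That is what happens with dense patches of albumin-secreting GS115 MutS in this kind of assay. If you treated the 0% membrane as background, you would dismiss real albumin.

The cause is unsettled. Coming off glycerol might partly derepress AOX1 and yield enough protein to saturate the stain, or vapor from nearby plates might induce the cells.

Here is how to find out what your zero is worth:

1. Grow the producer and an empty-vector version of its host on the same master.
2. Replicate both onto each membrane in the series, keeping the 0% plate beside the methanol plates.
3. Make a second 0% plate, seal it, and incubate it somewhere free of methanol.
4. Wash off the cells and stain all the membranes together.
5. Photograph early in development and again late.
6. Count only staining darker than the empty-vector patch. Host phosphatases give a faint color with longer development.

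If the empty-vector patch is dark, sort out the assay background before reading anything else. If the producer stains only where you added methanol, leaving it out works as a control. If it stains on the neighboring 0% plate but not the isolated one, suspect vapor. If it stains on the isolated plate too, the signal needs no added methanol and that control fails. A difference visible in the early photograph but gone in the late one means the stain is saturating.

A pale zero would not mean the assay had failed. A weaker secretor making E. coli alkaline phosphatase does give a graded response, although that setup also differs in protein, construct, antibody and development time.

Even a flat series distinguishes your producer from a nonproducer. Label the empty-vector patch as the figure's negative control, and confirm secretion with a supernatant Western.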